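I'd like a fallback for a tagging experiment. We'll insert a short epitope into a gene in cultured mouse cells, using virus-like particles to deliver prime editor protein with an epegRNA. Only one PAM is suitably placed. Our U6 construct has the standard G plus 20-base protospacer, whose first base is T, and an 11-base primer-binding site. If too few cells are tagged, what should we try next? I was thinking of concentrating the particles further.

Before raising the dose, look at anything in the cargo that is there only because it made the cargo easier to produce. In a transient delivery, the component that runs out first sets the yield, and a minor burden on that component can have a large effect.

For you that component is likely to be the epegRNA, which Cas9 grips less firmly than an ordinary guide. The standard G sticks out beyond the protospacer, probably reducing loading and perhaps delaying the nick while the editor decays. Concentrating would give you more of the same compromised particles, and you might end up writing off your only PAM.

My first move would be a 20-nucleotide spacer. At some targets, dropping the extension improves particle-delivered editing about three- to fivefold, though I can't say what your insertion will gain. Don't be put off by the T, since a native T start can work well. Build that version and one with G substituted for the T, and make sure your cloning scheme doesn't slip the extra base back in.

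Produce and concentrate them in parallel with your current construct. Apply matched particle doses in a replicated series, sequence around day three, and count complete, otherwise indel-free insertions among all aligned reads. Keep the spacer that does best before the curves plateau.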